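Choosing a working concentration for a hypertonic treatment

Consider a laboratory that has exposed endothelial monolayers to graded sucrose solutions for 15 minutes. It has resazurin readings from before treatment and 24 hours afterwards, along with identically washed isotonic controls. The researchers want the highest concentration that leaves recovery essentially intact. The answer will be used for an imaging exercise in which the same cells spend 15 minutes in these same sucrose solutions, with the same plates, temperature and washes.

Use the sucrose curve directly. Divide each well's final-to-initial ratio by the control ratio, and choose a concentration below the first appreciable fall.

A matched NaCl series matters when such a curve must supply a volume limit for other solutions, because sucrose can harm attached endothelium more than nominally equivalent salt. Findings on that difference conflict, so anyone transferring a limit should compare both in their own cells. Here, however, the tested treatment is also the intended treatment. Any injury peculiar to sucrose is already counted, and salt data would not change the choice.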